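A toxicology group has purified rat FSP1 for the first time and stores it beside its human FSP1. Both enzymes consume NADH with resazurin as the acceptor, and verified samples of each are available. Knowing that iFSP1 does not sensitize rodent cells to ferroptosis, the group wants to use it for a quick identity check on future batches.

What would most people try first? They would demand resistance at 30 μM, but specificity in cells need not survive purification. That dose substantially inhibits even mouse FSP1, whose IC50 is about 13 μM, versus 0.33 μM for human.

Which dose is better? Titrate both verified enzymes in this assay and use √(IC50 human × IC50 rat). For human and mouse, the equivalent is about 2 μM.

Can rat batches borrow mouse limits? No, because rat sensitivity may differ. Set limits from your own curves, and confirm that repeated reference ranges do not overlap.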